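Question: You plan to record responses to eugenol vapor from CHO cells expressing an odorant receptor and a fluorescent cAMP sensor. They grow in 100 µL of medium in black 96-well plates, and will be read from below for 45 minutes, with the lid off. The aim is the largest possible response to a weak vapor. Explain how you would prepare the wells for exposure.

Model answer: The liquid separating the stimulus from the cells also sustains them. Wherever a barrier has this second job, calculations that favor reducing it can mislead, because they assume that whatever lies beneath will work as well as before.

Draining these wells would shorten eugenol's journey, but would leave the cells under a shallow, evaporating film for 45 minutes. If that impaired them, a good receptor might be judged insensitive.

In vapor assays using HEK293T cells and luminescent GloSensor, thinning does weaken the response: expect about a third as much signal at 20 µL as at 50 µL. Drying, osmotic stress or substrate loss is probably responsible. A fluorescent sensor needs no substrate, and these cells differ, so the same loss is only a suspicion here.

I would start at 50 µL, then test 20 to 80 µL in 10 µL steps, subtracting unstimulated wells of each volume and comparing peaks over three independent experiments. Parallel wells would receive forskolin directly, at one final concentration. A decline in that response at low volume would implicate the cells or sensor. I would then use the best volume in every well.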